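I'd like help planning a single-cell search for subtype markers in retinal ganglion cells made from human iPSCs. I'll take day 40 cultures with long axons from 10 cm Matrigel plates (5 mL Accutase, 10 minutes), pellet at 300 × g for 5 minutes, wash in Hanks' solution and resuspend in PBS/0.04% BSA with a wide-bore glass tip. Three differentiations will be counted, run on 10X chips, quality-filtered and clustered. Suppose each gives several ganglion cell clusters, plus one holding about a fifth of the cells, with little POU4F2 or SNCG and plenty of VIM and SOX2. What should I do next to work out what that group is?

Droplet sequencing reports the transcripts in each captured cell, and retinal differentiations usually retain non-neuronal cells. Accutase may kill some long-axoned neurons, inflating that fifth, but dying ganglion cells would show low counts and high mitochondrial fractions rather than a coherent SOX2/VIM programme. Your group is most likely retinal progenitors or immature glia.

Next, run differential expression against the ganglion cell clusters and score the cell cycle. Look for VSX2, PAX6, RAX and LHX2 with MKI67 for retinal progenitors, RLBP1 and SLC1A3 for Müller-like cells, PAX2 and GFAP for optic stalk or astrocytic cells, and FOXG1 without VSX2 for forebrain progenitors. Then map the cluster onto a fetal retina reference and confirm by immunostaining intact day 40 cultures.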